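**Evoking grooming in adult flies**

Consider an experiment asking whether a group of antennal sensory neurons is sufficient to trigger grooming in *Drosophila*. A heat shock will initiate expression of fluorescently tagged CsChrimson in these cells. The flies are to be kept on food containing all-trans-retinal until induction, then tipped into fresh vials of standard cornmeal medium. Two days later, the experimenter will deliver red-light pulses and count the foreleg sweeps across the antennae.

An opsin needs retinal after it has been made, and feeding beforehand may not provide it. In *C. elegans*, animals taken off retinal within 3 hours of inducing Arch show no light-induced paralysis, although about 90% respond when feeding continues. Their free retinal apparently runs out too soon. Fluorescence gives no warning, because a tagged opsin can be visible yet inactive.

Flies may store retinal differently, and CsChrimson may mature at another rate, so the worm timings cannot simply be borrowed. Nevertheless, a failure to groom on this schedule would be ambiguous: either the neurons are insufficient, or light never activated them.

To separate these possibilities, divide one induced cohort into three groups of about 15. One receives retinal throughout, one never receives it, and one follows the proposed switch to cornmeal. Set aside the unsupplemented group before feeding begins. Score all three at the intended two days. If the switched flies respond less than the continuously fed ones, first try 3 hours of retinal feeding and retest.

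Unless the switch performs as well as continuous feeding, run the grooming experiment with retinal in every vial until the assay.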